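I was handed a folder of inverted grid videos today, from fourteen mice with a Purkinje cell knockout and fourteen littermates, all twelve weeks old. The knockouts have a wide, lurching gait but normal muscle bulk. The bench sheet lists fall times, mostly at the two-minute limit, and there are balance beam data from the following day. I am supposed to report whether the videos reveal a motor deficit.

My first impulse is to count every time the back feet come off and call it a slip. But which mice will do that? A littermate clambering around can afford to swing by its arms, whereas a knockout that is strong but unsteady will probably stay anchored and keep stopping. I could end up reporting that the controls are impaired.

So I will have the files renamed to blind me, then give hindlimb releases their own column, defined as hindpaws off with forepaws holding. For now, more means better, and none goes into an error sum. Plainly missed grabs and grip losses that drop the mouse at once belong in a second column. Forelimb releases go in a third, with no prediction attached.

The knockouts' difficulty should appear as stillness. I need both the number of stops and their combined duration, with more being worse. I expect many stops to be shorter than three seconds, so I will try a one-second minimum on a few coded clips and lock the definition before scoring the rest.

I will still report latency and the number lasting two minutes, although reaching that limit does not make a mouse normal. If hang times prove uneven, I will divide the counts and still time by seconds spent hanging.

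Then I must check my interpretation, because its basis is slim and I cannot see whether a mouse meant to let go. I will run Spearman correlations against beam slips and crossing time, separately for knockouts and littermates. Pooling could merely rediscover genotype. Releases should go with cleaner crossings, and stillness with poorer ones. If frequent releasers slip more or fall early, I will reconsider releases as failures.

My report should also say that tiredness or less exploration could give this pattern, and that dangling could mean something quite different in older, wasted animals.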